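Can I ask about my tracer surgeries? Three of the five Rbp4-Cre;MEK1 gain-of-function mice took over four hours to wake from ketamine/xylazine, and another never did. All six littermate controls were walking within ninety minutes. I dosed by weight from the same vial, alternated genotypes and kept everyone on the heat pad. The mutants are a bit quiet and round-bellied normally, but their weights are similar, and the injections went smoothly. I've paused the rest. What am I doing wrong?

Probably nothing, given how well your controls recovered. My best bet is that the mutants have liver disease and clear the anesthetic slowly. Rbp4-Cre also recombines in liver, and using it to activate MEK1 produces enlarged livers. Both drugs depend on hepatic metabolism, though enlargement alone doesn't prove slow clearance. A round belly at normal weight fits a large liver, possibly with ascites, masking lost muscle, which would also make dosing by weight overshoot. Heart disease or greater brain sensitivity to anesthesia is possible, but I'd look at the liver first.

The quickest test is a necropsy with your vet, using the dead mouse if you kept it, or one affected mutant and a littermate. Look for abdominal fluid, weigh the liver, spleen and heart relative to body weight, and fix samples for H&E. Freeze some liver for a recombination PCR, or check it for fluorescence if you have a reporter cross. In living mice, ALT, bilirubin, albumin and glucose make a useful screen. Have the vet examine the three survivors too, and keep all mutants freely fed, since even mild ongoing food restriction can sicken or kill them.

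If the remaining mutants are fit for surgery, switch both genotypes to isoflurane, which needs almost no metabolism. Induce at about 3% and maintain at 1 to 2%, titrating to breathing and toe pinch. Keep rectal temperature near 37°C, don't fast them, and review analgesic doses, since those drugs may linger too. Start with one mutant and see it fully recovered before continuing. If you must use injectables, agree on a lower dose and reverse the xylazine with atipamezole at about 1 mg/kg subcutaneously, remembering that this also removes its analgesia and won't reverse ketamine.

Should the liver be affected, operate younger, before the bellies round out, or confine MEK1 activation to cortex with a Cre-dependent AAV in Rbp4-Cre mice lacking the MEK1 transgene. If the organs and bloodwork are normal, brain sensitivity becomes likelier, and isoflurane is still the better choice. Either way, save the liver from each traced mouse, because systemic illness could affect your results.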